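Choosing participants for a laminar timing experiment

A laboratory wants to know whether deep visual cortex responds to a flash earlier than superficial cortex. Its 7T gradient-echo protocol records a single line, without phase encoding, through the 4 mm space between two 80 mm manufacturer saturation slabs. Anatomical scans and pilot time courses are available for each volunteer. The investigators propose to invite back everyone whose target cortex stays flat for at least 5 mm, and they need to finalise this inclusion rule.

The slabs are twenty times thicker than the space between them. Because edge width scales roughly as thickness divided by time-bandwidth product, the line may extend into curved cortex, mixing depths and blurring their onset differences. Inclusion must therefore rest on measured width. Some installations yield 7–9 mm from this prescription, whereas others require overlap to match that.

To calibrate, collect phase-encoded images at functional timing, with one unsaturated reference. Centre slabs of thickness T at ±(T + G)/2. Begin with the gap G at +4 mm or slightly above, and reduce it, entering overlap only while the centre retains enough signal. Average about ten transverse profiles. Record full width at half maximum, retained centre signal, and the signal fractions outside both the measured and intended widths. Adopt the narrowest setting with adequate temporal SNR.

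Include volunteers whose cortex is flat and active across that width, typically 6–9 mm. Pushing standard slabs to 4 mm costs too much signal. Keeping volunteers with 5 mm patches requires programming thin, sharp inner bands with thick outer bands, which can reach about 4 mm.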